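Two brushes stroke a person's visible right hand and a rubber one beside it. Both hands can seem to feel touch and to belong to the person. Substitute a left rubber hand, and ownership weakens while the doubled touch largely persists. Averaging the ratings can conceal that change.

Any composite measure runs this risk when only one ingredient responds.

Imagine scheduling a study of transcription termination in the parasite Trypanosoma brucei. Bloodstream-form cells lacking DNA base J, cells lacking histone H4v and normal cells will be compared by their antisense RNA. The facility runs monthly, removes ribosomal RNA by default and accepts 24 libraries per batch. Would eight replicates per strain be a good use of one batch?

Replication sharpens an estimate without restoring an effect that mixing has shrunk. Antisense captured by poly(A) selection resembles the ownership rating: it responds to J loss, peaking near termination sites. The default preparation gathers 10–100 times more baseline antisense, which probably smothers those peaks as the touch rating smothers ownership. Even eight replicates would suggest that J does almost nothing.

Unlike the questionnaire, though, this experiment has no single best score. H4v loss happens to produce a broad increase that the default detects and poly(A) selection scarcely shows.

Book four replicates per strain, and split each RNA sample between stranded poly(A) and stranded ribosomal-RNA-depleted libraries. That fills the same 24 places. Compare each mutant with normal cells within each preparation, scoring local peaks and broad increases separately.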